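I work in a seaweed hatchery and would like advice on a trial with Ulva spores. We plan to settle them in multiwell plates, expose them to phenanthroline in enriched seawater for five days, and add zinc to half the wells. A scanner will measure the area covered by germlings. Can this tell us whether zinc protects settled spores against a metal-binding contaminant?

It will tell you about growth during exposure, but a benefit could appear later. In one strain of the chytrid Batrachochytrium salamandrivorans, zinc gives no detectable rescue during five days in broth with 20 µM phenanthroline, yet partly restores growth afterwards. Its relative B. dendrobatidis shows no such benefit at that dose, so you must check Ulva in seawater directly.

Set up solvent, zinc, chelator and combined wells from independent spore releases. Include zinc from the start, checking that it neither precipitates nor impairs growth alone. Bracket the phenanthroline, borrowing 4, 20 and 100 µM as starting points.

Scan on day 5, then give every well the same change to ordinary culture seawater, however lifeless it looks. Confirm that spores remain. Scan four days later, an interval that works for the chytrid, and verify under a microscope that new area is germlings.

If combined wells overtake chelator-only wells, report improved recovery. Equal regrowth calls for more chelator, and no regrowth calls for less. If there is still no gap, report no detectable benefit under your conditions.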